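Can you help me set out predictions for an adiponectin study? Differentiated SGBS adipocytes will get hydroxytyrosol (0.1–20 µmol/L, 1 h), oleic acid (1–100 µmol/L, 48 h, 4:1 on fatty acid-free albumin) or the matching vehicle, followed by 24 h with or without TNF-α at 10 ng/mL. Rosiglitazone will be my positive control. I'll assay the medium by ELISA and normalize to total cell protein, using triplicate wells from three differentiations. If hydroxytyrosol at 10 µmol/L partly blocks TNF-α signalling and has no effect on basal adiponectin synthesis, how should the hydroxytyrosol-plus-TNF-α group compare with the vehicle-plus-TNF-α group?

TNF-α suppresses adiponectin expression and secretion, so partly blocking its signal should preserve some output. The question is whether anything else differs enough between your two TNF-α groups to hide or imitate that.

Cell survival is one possibility. If TNF-α killed adipocytes and hydroxytyrosol protected them, the medium could contain more adiponectin simply because more cells remained. Protein normalisation would correct for detached cells, though less well for injured cells still attached. However, 10 ng/mL for 24 hours generally alters adipocyte signalling without extensive killing. Hydroxytyrosol can generate peroxide in medium, but 10 µmol/L is a modest dose. Imitating a rescue of tens of percent would require a comparably large difference in functioning cells, which is unlikely here. Oleic acid and its albumin carrier do not enter this comparison.

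Total protein also includes undifferentiated cells, which make little adiponectin, so it does not cancel differences in differentiation efficiency. That could shift absolute values considerably between batches, but treatments compared within each differentiation share essentially the same cell mixture, and a day of treatment should change it little.

Expect more adiponectin per milligram of protein with hydroxytyrosol plus TNF-α than with vehicle plus TNF-α, but still less than in cells without TNF-α. Hydroxytyrosol alone should match vehicle alone. As a purely illustrative example, if untreated cells read 100 and TNF-α lowers that to 60, partial protection might give 75 to 85. The fraction of secretion restored need not equal the fraction of signalling blocked.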